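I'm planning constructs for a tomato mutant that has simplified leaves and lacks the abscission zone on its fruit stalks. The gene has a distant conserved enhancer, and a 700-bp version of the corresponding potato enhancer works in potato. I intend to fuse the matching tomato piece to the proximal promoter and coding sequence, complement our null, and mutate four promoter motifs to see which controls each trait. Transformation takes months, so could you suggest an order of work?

Compare the 700-bp piece with one carrying several kilobases of native flanks before mutating anything. A trimmed enhancer can give some rescue yet make a motif seem essential for a trait that longer flanks would support without it. Success in potato does not exclude this. Score leaves and abscission zones separately, as fractions of independent transformants rescued, and build all four mutations on the fragment closest to wild type for both. If a mutation abolishes both, retest it with a longer enhancer. The evidence comes from one legume locus, so no particular length is guaranteed in tomato.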